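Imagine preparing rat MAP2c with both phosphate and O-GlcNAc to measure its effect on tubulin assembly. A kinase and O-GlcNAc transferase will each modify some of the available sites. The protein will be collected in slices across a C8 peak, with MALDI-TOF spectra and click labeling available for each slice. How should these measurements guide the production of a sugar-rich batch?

A molecule with g sugars and p phosphates gains 203g + 80p daltons. Incomplete glycosylation makes g vary, and enrichment means that its average differs between slices.

When p is zero, the mass gain divided by 203 gives g. When p varies, mass becomes ambiguous, since five phosphates weigh nearly as much as two sugars. Click signal divided by protein amount compares sugar content without that ambiguity.

For full-length S262A tau in vitro, C8 enriches unphosphorylated material, while limited evidence shows no MALDI-detectable enrichment after phosphorylation. Whether masses are obscured or separation fails is unresolved. Either way, a final enrichment cannot be assumed, despite roughly 1.4-fold greater glycosylation after heavy phosphorylation. Glycosylating, enriching, recycling poor fractions and then phosphorylating works.

Because p sums over sites, it can also conceal local changes. Sugar barely alters tau's total from brain extract, yet lowers S404 phosphorylation.

For MAP2c, therefore, glycosylate phosphorylated and unphosphorylated samples identically and compare normalized click signals across slices. If both enrich, choose by yield and site pattern. If neither does, try another separation. If only unphosphorylated protein enriches, phosphorylate last and verify the required sites.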